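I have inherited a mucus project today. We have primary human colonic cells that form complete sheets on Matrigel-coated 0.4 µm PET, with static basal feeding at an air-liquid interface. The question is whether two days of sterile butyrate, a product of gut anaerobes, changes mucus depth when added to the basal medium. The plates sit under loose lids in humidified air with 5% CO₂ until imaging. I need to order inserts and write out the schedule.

A hasty plan would treat this as an anaerobic coculture and rebuild a support that already works, costing time and possibly shifting the cells' inflammatory baseline.

I know when rebuilding is warranted. Colonic sheets on these inserts can look fine in air, develop damaged patches once the gas above them is anaerobic, and largely die or detach when bacteria follow. That calls for 8 µm PET with a thin, anchored, dried collagen I film under the Matrigel. But my plates have loose lids and stay in incubator air, so oxygen reaches the apical surface throughout. The butyrate brings no organisms with it. I will order our usual inserts and proceed as follows.

1. I will coat them with 1% Matrigel for at least 30 minutes at 37 °C.
2. I will seed at our normal density, grow the cells submerged for six days, and confirm confluence.
3. I will remove the apical liquid and allow four days at the interface. From then to the endpoint, the basal medium will contain 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin at 20 ng/mL Wnt-3a, starting on the day the liquid comes off. Withdrawing growth factors would thicken the mucus at the expense of viability.
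4. I will randomly assign inserts within each donor to butyrate or pH-matched vehicle for two days.
5. I will add 1 µm fluorescent beads and measure their height above the cells at both center and edge, since depth can vary across an insert.
6. I will stain dead and total nuclei and image coverage over the entire membrane. An excessive dose could detach cells, and nuclear counts would miss that loss.
7. I will average positions within each insert and compare treatment with vehicle within each donor.

Keeping the familiar membrane also lets me check my vehicle wells against the lab's earlier cultures.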